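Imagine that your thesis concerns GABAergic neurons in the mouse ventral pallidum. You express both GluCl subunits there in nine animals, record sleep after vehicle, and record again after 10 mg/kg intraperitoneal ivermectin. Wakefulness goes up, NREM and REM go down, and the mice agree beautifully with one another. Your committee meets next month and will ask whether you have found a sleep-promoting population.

Recordings like these can arise from ivermectin alone, because that dose can keep mice awake without any functional channel. So tell your committee that you cannot yet say anything about the neurons. Repeat at 5 mg/kg, adding controls that carry only the inactive β subunit. Dropping to 2.5 risks losing the effect altogether. Evidence for this tight range is sparse, so confirm that your controls sleep normally and your target cells go quiet. Then take ivermectin minus vehicle in each group, and test whether those two changes differ.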